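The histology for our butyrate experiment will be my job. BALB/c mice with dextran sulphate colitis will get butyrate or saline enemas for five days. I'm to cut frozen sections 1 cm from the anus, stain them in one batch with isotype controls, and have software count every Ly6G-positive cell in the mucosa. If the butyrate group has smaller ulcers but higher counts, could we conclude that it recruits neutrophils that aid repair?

Most people would ask about sticky antibody in damaged tissue, but the isotype controls should expose that. What they can't test is the decision to name a cell from a single antigen, far from where that antigen was shown to be exclusive. Unrelated lineages often use the same gene, and whatever the unrecognised one does is then attributed to the familiar one. Fly geneticists meet this with moody-GAL4, a tool for altering genes in glia at the brain's surface. In young larvae it also acts in deeper glia, so an effect can be assigned to the wrong cells.

In my sections the second lineage is the lining itself. Smaller ulcers mean more surviving epithelium, and so more cells for the software to count. Butyrate could appear to raise infiltration while actually lowering it, and we'd be thanking neutrophils for the repair on no evidence.

Distal mouse colonocytes really do express Ly6G, strongly and without any inflammation, unlike proximal ones. Subtracting a healthy baseline won't help, since the groups would have different amounts of epithelium. I'll stain for neutrophil elastase and EpCAM with DAPI, classify epithelium first, and accept only elastase-positive cells lacking EpCAM. Crypt abscesses and cells within the lining I'll score by eye. Then I'll compare the groups as neutrophils per length of muscularis mucosae.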